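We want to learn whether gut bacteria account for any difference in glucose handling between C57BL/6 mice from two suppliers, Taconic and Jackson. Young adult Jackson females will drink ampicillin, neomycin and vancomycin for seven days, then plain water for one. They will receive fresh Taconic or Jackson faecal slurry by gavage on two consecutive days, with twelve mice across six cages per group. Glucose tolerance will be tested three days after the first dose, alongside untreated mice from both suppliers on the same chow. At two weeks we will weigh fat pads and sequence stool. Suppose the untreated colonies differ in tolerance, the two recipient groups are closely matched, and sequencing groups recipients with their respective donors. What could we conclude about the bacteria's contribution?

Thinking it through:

Matching recipients with donor-like stool would make it tempting to dismiss the bacteria, but those two observations come from different times. Glucose tolerance is measured three days after the first gavage and only four days after antibiotics end. Sequencing comes about eleven days later, so it cannot tell us what was living in the gut during the test. At day three the communities may still be reassembling, and effects that work through adiposity or low-grade inflammation could take weeks to appear.

The antibiotics add a second difficulty. Depleting gut bacteria in mice can itself lower blood glucose and improve tolerance, with changes in bile acids and GLP-1. Both recipient groups share that treatment, so we might hope it cancels out. Yet if it pushes both towards the same low glucose curve, it could hide a donor effect. The untreated Jackson mice would help reveal such a shift, but could not tell us what difference would emerge after recovery.

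Could leftover drug have killed the inoculum? One day of washout is short, and oral vancomycin and neomycin largely stay in the gut, so establishment might be delayed. Still, clustering with the respective donors argues against outright failure. Cage effects are also manageable. Cagemates share microbes, leaving six independent units per group, which limits sensitivity to small effects but is reasonable replication. The fat pads offer a later measurement, although their weight cannot substitute for glucose tolerance.

We could therefore conclude only that donor source made no detectable difference at day three, and that the communities resembled their donors by two weeks. The risk of a false negative is substantial, and we are confident that this result would neither exclude a bacterial contribution nor establish a genetic explanation. To answer the question, we should repeat the tolerance test about four to six weeks after transfer, alongside the untreated groups, and sequence stool collected at that same time.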